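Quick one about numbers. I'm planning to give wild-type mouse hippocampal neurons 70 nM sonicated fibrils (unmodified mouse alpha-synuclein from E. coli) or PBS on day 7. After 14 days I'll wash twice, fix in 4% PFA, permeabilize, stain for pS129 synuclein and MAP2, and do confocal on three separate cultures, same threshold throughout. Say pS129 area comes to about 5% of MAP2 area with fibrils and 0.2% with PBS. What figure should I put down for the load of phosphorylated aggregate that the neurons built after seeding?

The simple calculation is 5% minus 0.2%, and it holds if the extra staining is new aggregate and the two conditions are measured on comparable terms.

The first difference is that only the treated wells contain added fibrils, which can stick to neurons through two washes. These would badly inflate a total synuclein stain, but protein made in E. coli carries no S129 phosphate. To matter here, the seeds would have to be extensively phosphorylated by the cells or recognised by a poorly selective antibody. Much of the input stays outside cells or goes to lysosomes, away from cytosolic kinases, while escaped seeds recruit a continuing supply of endogenous synuclein. After 14 days, the input should contribute little to the signal.

The second question is whether the background cancels. Fixation without prior detergent extraction retains soluble pS129 synuclein, and seeding could change that pool. However, the entire PBS signal is only 0.2%. Even doubling it or removing it would move the corrected result only to 4.6% or 5.0%.

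The denominator could also differ, since seeded neurons may lose dendrites. A 10% loss of MAP2 area would make a load of about 4.3% read as 4.8%, and halving the estimate would require losing half the dendritic area. Modest loss is plausible at this stage, but loss on that scale is unlikely and would be obvious in the MAP2 images already collected.

The figure to record is therefore about 4.8% of MAP2 area, described as seeding-induced pS129-positive area above the PBS control, with the raw values of 5% and 0.2% alongside. It is a reasonable measure of the phosphorylated aggregate the neurons built. Because many inclusions lie in MAP2-negative axons, it is an area normalised to MAP2 and does not give the fraction of dendrite filled or of synuclein aggregated.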